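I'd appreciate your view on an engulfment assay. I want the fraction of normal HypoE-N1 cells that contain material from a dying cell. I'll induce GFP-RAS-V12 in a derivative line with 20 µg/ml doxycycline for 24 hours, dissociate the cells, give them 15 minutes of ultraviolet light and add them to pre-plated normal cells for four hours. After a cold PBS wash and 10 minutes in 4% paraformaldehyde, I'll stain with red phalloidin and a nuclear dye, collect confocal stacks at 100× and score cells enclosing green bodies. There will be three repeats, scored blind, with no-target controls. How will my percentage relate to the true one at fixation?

Let's imagine our percentage comes out wrong even though the no-target wells are clean. Those wells exclude green autofluorescence, but they cannot tell us whether a real green body is inside a cell, or whether an internal one has gone dark.

Working backwards from scoring, we could mistake a corpse lying above or beneath a normal cell for an engulfed one. Such corpses can survive a PBS wash and would inflate a count from flat images. Here, though, we have confocal stacks at 100×, with axial resolution of roughly a micrometre or better, and phalloidin to outline the host. Bodies several micrometres across can be placed inside or outside using orthogonal views. A large overcount would require many of them to appear enclosed in all three dimensions, which is unlikely. Ambiguity should mostly concern tiny fragments at thin cell edges.

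One step earlier, we could lose the marker. Soluble GFP leaks from dying cells, but ours is attached to membrane-anchored RAS and should largely travel with the corpse. Phagosomal acid quenches GFP, but fixation and neutral staining buffers dissipate the pH gradient, allowing intact GFP to recover. Digested or denatured protein will not recover. For that to change our answer substantially, many cells would need to lose every visible trace of their cargo while still holding some of it. With only four hours for contact, uptake and maturation, and a fairly protease-resistant fluorophore, we would expect that in a minority.

So our percentage should be close to the true fraction at fixation, perhaps slightly low because of very small or well-digested fragments. We can proceed as planned, scoring enclosure through the stack and counting only the normal host cells in the denominator, with any attached, uniformly green RAS cells excluded.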